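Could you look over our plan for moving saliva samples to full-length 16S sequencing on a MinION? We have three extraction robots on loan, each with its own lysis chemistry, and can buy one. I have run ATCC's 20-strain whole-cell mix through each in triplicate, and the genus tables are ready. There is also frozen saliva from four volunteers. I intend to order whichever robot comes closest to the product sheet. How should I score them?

Before ordering, run a second supplier's whole-cell mock, such as Zymo's, on every robot in duplicate or more. The ATCC product can yield about five times its nominal 6% Bacillus even with sound extraction, so the closest robot could simply be the worst at recovering Bacillus. Longer reads cannot undo a skew already in the extract.

Include blanks, split saliva from each volunteer, and a matching DNA standard to expose PCR and sequencing errors. For expected shares, multiply each cell fraction by its 16S copy number and divide by the total. Then calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus. Aim for roughly threefold agreement for cells and 1.5-fold for DNA.

If all the robots badly skew one mock alike but recover the other, report both and score only the recovered one. Weigh that score with blank contamination and convenience, and confirm that volunteers differ far more than robots do.

These rough figures rest on limited short-read evidence, so check any Bacillus excess by qPCR and with a fresh lot.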